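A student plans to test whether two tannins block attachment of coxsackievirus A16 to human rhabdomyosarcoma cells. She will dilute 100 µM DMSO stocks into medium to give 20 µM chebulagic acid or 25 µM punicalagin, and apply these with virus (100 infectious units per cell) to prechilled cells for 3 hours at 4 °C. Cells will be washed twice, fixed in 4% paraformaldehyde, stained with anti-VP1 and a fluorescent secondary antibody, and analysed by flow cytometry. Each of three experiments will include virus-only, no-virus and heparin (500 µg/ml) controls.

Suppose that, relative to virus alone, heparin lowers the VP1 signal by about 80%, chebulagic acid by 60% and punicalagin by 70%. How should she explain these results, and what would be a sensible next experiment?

Following the tannins from stock to cells shows how much solvent travels with them. Reaching 20 µM from 100 µM is a fivefold dilution, and reaching 25 µM is fourfold, so the samples contain 20% and 25% DMSO. That is roughly 3 M, against the usual 0.5% or less, and none of the listed controls matches it.

Three hours at that concentration, even cold, can alter membranes and virus binding, and washing into ordinary buffer adds a severe osmotic shock. Damaged cells may detach, burst or fall outside the cytometry gate, taking their bound virus with them. The remaining signal then comes from a selected, injured population. Solvent could plausibly account for much of a 60–70% fall, and the stronger apparent inhibitor also carries more DMSO. Heparin shows only that the assay can detect reduced attachment.

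At staining, tannin retained on virions could also mask VP1. After two washes this is a lesser concern, which she can check by adding tannin after attachment.

She should report that the tannin–DMSO mixtures lowered the VP1 signal, but that she cannot attribute this to the tannins or rank them. They may well block attachment, but only a repeat can tell. She should first check whether the stocks were really 100 mM. If 100 µM is correct, she should make 10 mM stocks, giving 0.20% and 0.25% DMSO, and repeat as a dose series with every sample, including virus-only and heparin, at 0.25% DMSO, recording cell recovery and viability before fixation.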